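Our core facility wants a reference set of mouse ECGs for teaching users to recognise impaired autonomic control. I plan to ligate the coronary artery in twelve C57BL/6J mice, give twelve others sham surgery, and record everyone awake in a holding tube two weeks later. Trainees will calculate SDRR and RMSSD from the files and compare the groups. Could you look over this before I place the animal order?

I would order C57BL/6 × 129 F1 hybrids instead. Restrained C57BL/6 mice have so little heart rate variability that your infarct and sham files could look alike. Hybrids start about three to four times higher, leaving room for SDRR and RMSSD to drop by roughly 60–80%. Expect to lose about half after ligation, so allow around 24 for twelve survivors. Results differ between laboratories, so first record a few unoperated mice of each background in your own tubes, and commit to hybrids only if their baseline is severalfold higher.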